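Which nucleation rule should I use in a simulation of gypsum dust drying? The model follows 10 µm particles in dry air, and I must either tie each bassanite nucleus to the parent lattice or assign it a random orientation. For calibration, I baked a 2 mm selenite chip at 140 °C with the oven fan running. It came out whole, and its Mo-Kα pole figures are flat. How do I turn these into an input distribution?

Recalibrate on gypsum that you grind before baking, because those pole figures would probably give your dust the wrong rule. Even a 2 mm chip seems to hold liberated water in internal cavities, beyond the reach of any fan. Gypsum dissolves there and bassanite precipitates in all directions while the exterior stays intact. Micrometre particles let water escape and can retain their orientation.

Pass freshly ground, unheated selenite through a 35 µm sieve and give it one hour at 130 °C in an open dish. Look for a mass loss near 15.7%. Disperse it in absolute ethanol onto carbon-coated TEM grids, then take short electron diffraction exposures at several thin edges of each of several particles. Index the patterns, since the beam can create anhydrite or CaO.

If porous particles that started as single crystals give single-crystal bassanite spots, tie your nuclei to the parent. The expected alignment puts bassanite c along gypsum [100] in C2/c, although confirming that requires indexing the parent. The size at which randomness takes over is unknown, so measure a thickness series with one technique before modelling coarser particles.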